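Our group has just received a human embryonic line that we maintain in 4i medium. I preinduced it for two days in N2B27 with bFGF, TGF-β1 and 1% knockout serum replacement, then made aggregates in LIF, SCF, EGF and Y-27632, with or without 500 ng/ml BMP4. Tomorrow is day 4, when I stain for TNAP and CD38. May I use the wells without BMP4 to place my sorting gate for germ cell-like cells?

Yes, run the stained BMP4-free aggregates first, and draw the TNAP and CD38 double-positive gate beyond their main population. They make a good negative because they share the handling of your treated cells but have not been given the inducing signal.

Such a gate becomes misleading when cells are preinduced with BMP4 plus a WNT agonist. Some lines then specify best with nothing further from BMP4, so the apparent blank contains the target population. Your bFGF and TGF-β1 step includes no BMP4, and neither does 4i medium, so that concern does not arise.

Use single stains for compensation, and exclude dead cells and doublets. Apply the same gate to the treated aggregates, and expect any clear double-positive cluster to appear there. Report its percentage, along with the positive fraction times live cells per aggregate. After sorting, confirm that the cells express NANOS3, SOX17, TFAP2C and POU5F1 and have turned down SOX2. Keep your standard BMP4 dose when you repeat the experiment from another passage.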